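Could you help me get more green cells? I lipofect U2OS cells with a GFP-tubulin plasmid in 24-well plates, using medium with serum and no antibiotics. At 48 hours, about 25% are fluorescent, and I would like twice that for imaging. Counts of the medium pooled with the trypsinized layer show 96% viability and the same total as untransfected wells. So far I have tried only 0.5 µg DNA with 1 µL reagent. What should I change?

When lipofection gives few expressing cells, I first ask whether it is killing them. In sensitive lines it triggers caspase-dependent apoptosis, and the dead cells float away unnoticed. A pan-caspase inhibitor such as Q-VD-OPh, added shortly before the complexes and left in, can then improve both survival and expression.

Your counts already include the floating cells, however, and both viability and total number are normal. There is no appreciable loss to rescue, so skip the inhibitor and optimize delivery in the ordinary way.

1. Check that the plasmid is intact and low in endotoxin, and use actively growing cells at about 70 to 90% confluence.
2. Test 0.5 and 1 µg DNA, each with 1, 2 and 3 µL reagent, in triplicate.
3. Include untransfected wells and a GFP plasmid that you trust, to distinguish poor delivery from a weak construct.
4. At 48 hours, harvest as before. Multiply total cells by the viable fraction and by the green fraction among viable cells.

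Choose the condition with the highest yield and normal-looking microtubules.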